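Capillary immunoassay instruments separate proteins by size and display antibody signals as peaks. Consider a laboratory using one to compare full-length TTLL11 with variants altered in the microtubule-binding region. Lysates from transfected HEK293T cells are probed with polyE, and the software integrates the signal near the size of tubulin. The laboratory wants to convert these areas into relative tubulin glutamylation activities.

A polyE peak contains signal from every polyglutamylated protein that migrates at that position. In HEK293T cells, TTLL11 modifies an unidentified substrate that runs between α- and β-tubulin on resolving gels and remains modified when microtubule binding is weakened. A merged peak therefore flatters defective variants. If this substrate supplied half the wild-type signal and stayed constant, a variant inactive on tubulin would appear half active, even after empty-vector subtraction.

Locate α and β with specific antibodies, since peak order alone cannot identify them. Include binding-defective I594W, which should lose tubulin signal while retaining the additional species. That species is known only from qualitative blots, so its capillary position must be established directly.

If it resolves from β, integrate β alone and divide by total tubulin to give R. Report (R_variant − R_empty)/(R_wild-type − R_empty), using unsaturated signals and similar enzyme expression. If it does not resolve, move the samples to a tubulin-separating slab gel and measure α, the middle band and β individually.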